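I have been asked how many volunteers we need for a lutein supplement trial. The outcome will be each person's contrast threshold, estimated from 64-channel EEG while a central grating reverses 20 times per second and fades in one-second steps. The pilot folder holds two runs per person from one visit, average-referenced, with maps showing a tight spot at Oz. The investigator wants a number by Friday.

The sample size depends on threshold variance, part of which is measurement noise, so I should settle the reference first. The whole-head average leaves shared posterior background in Oz. A local reference sacrifices some of this compact response but can cancel proportionally more noise.

After repairing bad channels, I will subtract mean(Oz, O1, O2, POz, Iz) from every channel, approximating a Laplacian at Oz. I will average trials per step and z-score the 20 Hz amplitude against 13–18 and 22–27 Hz, keeping the electrode with the highest mean z over the stronger half of the sweep. Going from strong to weak, the threshold is the last nonsignificant step with at least three of its four predecessors above 2.33.

The gain is not guaranteed, so I will compare z-scores, failures and between-run ICC(3,1) under both references before calculating power. One visit cannot give me day-to-day variance, so I will request a second. Any claim about perception will also need behavioral validation.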